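Record guard cell nuclear Ca²⁺ baselines without added calcium

In perfused Arabidopsis epidermal peels, guard cell nuclei show Ca²⁺ fluctuations in stomatal opening buffer containing 20 µM CaCl₂, before any abscisic acid (ABA) is applied. It is natural to record the baseline in this buffer, assuming that its calcium is too little to matter. That assumption is unsafe. The fluctuations unsettle the baseline used for normalization, and later peaks cannot simply be credited to ABA.

Open stomata for 3 h under constant light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Mount peels in a perfusion chamber, then record the baseline in the same buffer without CaCl₂. This largely prevents the background fluctuations without a chelator, and fluctuations still appear after ABA.

A workable schedule is to image every 10 s through a 5 min baseline, 45 min in 20 µM ABA and a final 5 min in 100 mM CaCl₂ to confirm that the sensor responds. Calculate (F − F₀)/F₀, where F₀ is the mean baseline fluorescence. Include a vehicle-only switch to separate the effect of ABA from that of changing solutions.

The background fluctuations depend on the added calcium. Whether it triggers them or permits activity started by something else is unknown, but omitting it quiets the baseline either way. It is also unknown whether omission changes the size or shape of the ABA response.

If your system differs or the fix fails, image matched samples for 45 min with and without 20 µM CaCl₂, then confirm that the sensor responds to 100 mM CaCl₂. Omit the calcium if that quiets the baseline, keep full buffer if both are quiet, and look for another source if both fluctuate.

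The fluctuations occur in wild-type Col-0, sine1-1 and sine2-1 guard cells imaged with the nuclear sensor NLS-R-GECO1. Other nuclear sensors, other KCl levels, unperfused peels, intact leaves and other species are untested, so treat buffer calcium as a possible source of background there. Full buffer is workable for cytoplasmic baselines with NES-YC3.6, though that rests on routine use rather than a buffer comparison.

For nuclear imaging in Arabidopsis guard cells, open the stomata in full buffer and record the baseline without added CaCl₂.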